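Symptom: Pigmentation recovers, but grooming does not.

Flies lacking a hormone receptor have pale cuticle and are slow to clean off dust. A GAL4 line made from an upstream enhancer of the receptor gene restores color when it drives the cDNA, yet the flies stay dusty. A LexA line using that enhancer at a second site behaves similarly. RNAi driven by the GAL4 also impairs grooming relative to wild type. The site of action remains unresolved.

Possible cause: The enhancer fragment may impair grooming by itself. That would hide rescue and exaggerate knockdown, and changing the activator or site would not remove it. Exclude this before searching for additional cells.

Check: Dust flies that have normal receptor function and carry either driver without an effector. Use the rescue copy number and background-matched controls without drivers. Score color and grooming separately. Poor grooming with both drivers points to the fragment, especially if another enhancer in the same vector and site is harmless. Judge your rescue and RNAi flies against these driver-only baselines.

Remedy: Obtain a sparse driver from an unrelated locus that leaves grooming normal. Verify its overlap with the candidate cells using an endogenous receptor reporter. Repeat both experiments with the same cDNA and RNAi, excluding the suspect fragment, even from GAL80 constructs. Complete rescue plus impaired grooming after knockdown supports action in the new driver's receptor-expressing cells.

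Limits: This artifact is sparsely documented, and its mechanism is untested. If driver-only flies groom normally, consider coverage, timing, dose, isoform and background.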